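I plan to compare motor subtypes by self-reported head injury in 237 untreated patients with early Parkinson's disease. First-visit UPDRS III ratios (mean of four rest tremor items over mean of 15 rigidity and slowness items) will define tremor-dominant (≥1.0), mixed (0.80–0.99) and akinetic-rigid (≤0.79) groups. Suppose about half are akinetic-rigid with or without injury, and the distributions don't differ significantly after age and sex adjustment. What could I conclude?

If this null result were wrong despite sound adjustment, the fault would probably lie in classification, which regression cannot check. Different tremor items or cut-offs would move some patients between groups. To conceal a substantial association, however, those moves would have to differ considerably by injury history. The same rule applies to everyone, and untreated patients have no medication effects distorting their scores. Some dilution is plausible, but a hidden large effect is unlikely. Analysing the continuous ratio would check the cut-offs.

Self-report could also dilute an association, especially through forgotten mild injuries, although severe injuries are usually remembered. Precision is probably the greater limit. If, for illustration, 40 patients report injury, the 95% interval around the difference in akinetic-rigid proportions would be roughly ±17 percentage points. That argues against a large difference while leaving a modest one possible.

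The supported conclusion is that self-reported head injury showed no detectable association with first-visit motor subtype, as defined here, in early untreated Parkinson's disease after age and sex adjustment. It should be reported with odds ratios and confidence intervals. It does not establish equivalence, or address whether injury affects the risk of developing the disease.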